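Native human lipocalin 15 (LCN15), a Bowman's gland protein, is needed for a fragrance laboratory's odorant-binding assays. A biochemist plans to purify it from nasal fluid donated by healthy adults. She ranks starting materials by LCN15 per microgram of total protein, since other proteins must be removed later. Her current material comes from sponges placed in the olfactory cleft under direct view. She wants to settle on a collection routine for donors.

Nasal fluid is a blend of olfactory and respiratory secretions, so its LCN15 content per unit protein depends on how much each contributes.

**Why might her carefully placed sponges give poor starting purity?**

Olfactory mucosa occupies deep, narrow patches. A sponge probably soaks up mainly neighboring respiratory mucus, so a large protein yield may simply mean more contaminants.

**What should she do instead?**

She should use a small head-down lavage. The donor kneels with forehead on the floor, takes 1 mL of 37°C saline in one nostril, stays for one minute, and stands to drain it into a tube. She freezes this in liquid nitrogen for storage at −80°C. It will be dilute, but she can expect around tenfold better starting purity.

**How can she confirm the choice?**

The supporting evidence is modest, so she should try each method in opposite nostrils. She divides each LCN15-to-protein ratio by that of respiratory mucus, collected with a nostril sponge over ten minutes, and chooses the higher enrichment. A disappointing lavage calls first for a posture check.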